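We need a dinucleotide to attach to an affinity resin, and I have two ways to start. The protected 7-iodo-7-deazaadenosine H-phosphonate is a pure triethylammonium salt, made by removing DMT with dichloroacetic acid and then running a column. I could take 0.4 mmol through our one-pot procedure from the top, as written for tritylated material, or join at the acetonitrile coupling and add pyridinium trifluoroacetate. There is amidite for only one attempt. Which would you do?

The natural objection to starting from the top is acid damage, but your protecting groups have already come through that same acid intact.

What concerns me more is the assumption that joining a one-pot sequence halfway puts you in the same position as someone who began it. In such sequences, each stage hands on a mixture, and the next may depend on its ionic state or its leftovers. Purification can take away both.

The full procedure hands on an acid-treated, pyridine-quenched residue. Your column hands on a triethylammonium salt that dissolves badly in acetonitrile and couples poorly with pyridinium trifluoroacetate. Topping up the activator or reaching for ethylthiotetrazole won't recover the reaction, and your only amidite would be gone.

Start from the top, then. Even with nothing to detritylate, the acid and pyridine make this material dissolve better and couple without added activator. Conversion to the H-phosphonic acid is the suggested reason, but it hasn't been established.

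Dissolve your salt in 4.8 mL of dichloromethane, add 72 µL of water and 4.8 mL of 6% dichloroacetic acid in dichloromethane, and give it 10 minutes. Follow with 0.58 mL of pyridine, remove the solvent, and evaporate three times from anhydrous acetonitrile. Don't run another column, which could undo the benefit. Keep the amidite sealed until the residue has dissolved in 1 mL of dry acetonitrile. Then add 0.52 mmol of it in about 3 mL, and stir for 10 minutes at room temperature before oxidizing.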